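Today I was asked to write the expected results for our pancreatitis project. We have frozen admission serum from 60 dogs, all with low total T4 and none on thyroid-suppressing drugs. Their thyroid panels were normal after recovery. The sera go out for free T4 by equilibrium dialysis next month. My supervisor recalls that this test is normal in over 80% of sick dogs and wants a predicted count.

I could write "at least 48", but that percentage includes dogs with normal total T4, whose free T4 is almost always normal. Our freezer holds none of those, so a pooled figure will be optimistic by an unknown amount.

Without local data I should allow for 41% to 97% normal, which is about 25 to 58 dogs. I'll state that whole range. The evidence is limited, laboratories disagree for reasons nobody has isolated, and even this range may not fit us.

To check it, I'll ask the laboratory for its results in sick euthyroid dogs with low total T4, using its current kit and reference interval. They should be about as ill as ours, since free T4 tends to fall with severity. Measurement conditions can shift the answer greatly, so I'll also pilot a few sera and keep to one laboratory and one thaw.

The final proportion will use one sample per dog, with an exact binomial interval. Low results won't make these dogs hypothyroid, as their recovery panels have already settled that.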